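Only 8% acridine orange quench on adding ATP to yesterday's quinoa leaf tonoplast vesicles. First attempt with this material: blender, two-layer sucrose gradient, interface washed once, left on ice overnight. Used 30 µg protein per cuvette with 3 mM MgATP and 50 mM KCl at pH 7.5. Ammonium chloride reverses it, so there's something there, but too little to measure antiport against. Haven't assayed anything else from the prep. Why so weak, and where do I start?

My best bet is that the prep lost activity overnight, although one assay can't distinguish weak pumps from leaky or scarce vesicles.

Start with the leftovers. Measure bafilomycin-sensitive ATP hydrolysis, and repeat the quench with 100 µg protein. At the plateau, add bafilomycin and watch how fast fluorescence returns.

1. Low hydrolysis suggests damaged pumps. Try 0.3 mM pyrophosphate with Mg and KCl, since a strong quench shows that the vesicles are sealed and the V-ATPase is at fault. Next time, include fresh 2 mM DTT, protease inhibitors, 1% PVPP and 0.5% BSA when grinding. Assay immediately and snap-freeze the rest in 10% glycerol.
2. Good hydrolysis with rapid fluorescence recovery suggests leaks. Use brief blender pulses or a mortar, add 0.1% fatty-acid-free BSA to the assay, and wash again. Use Tris or BTP ATP, because sodium from disodium ATP drains the gradient through your antiporter.
3. Weak activity from both pumps may mean little tonoplast reached the interface. In quinoa's succulent relative Salicornia, tonoplast can be denser than the usual 22% sucrose cushion, though quinoa may differ. Next time, assay the microsomes, interface, cushion and pellet. If the activity went through, locate its peak on a continuous 20 to 45% gradient and choose steps that bracket it.

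Aim for a steady quench of at least 30%. If ATP remains poor, drive the gradient with sodium-free pyrophosphate, or try 1 to 2 µM ACMA, which often gives a stronger signal.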